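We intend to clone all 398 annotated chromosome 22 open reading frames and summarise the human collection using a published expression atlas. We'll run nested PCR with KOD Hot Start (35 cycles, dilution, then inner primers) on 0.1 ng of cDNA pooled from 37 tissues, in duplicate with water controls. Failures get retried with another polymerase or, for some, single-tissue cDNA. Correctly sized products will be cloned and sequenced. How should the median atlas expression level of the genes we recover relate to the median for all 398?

The readout is a correctly sized, sequence-confirmed product. After two rounds of PCR, this depends mainly on whether a few intact templates were present and whether the sequence amplifies well. Ten starting copies and ten thousand can both reach plateau, and each gene counts once in the collection.

The obvious concern is that scarce or tissue-restricted transcripts are missing from the tube altogether. Roughly, 0.1 ng of cDNA contains a hundred million molecules of average length. A transcript at ten parts per million in just one of 37 equally pooled tissues would still supply about 30 copies, while one at a single part per million across all tissues would supply about 100. Incomplete reverse transcription lowers these figures, but dropout should mainly affect genes that are both rare and narrowly expressed. Duplicates and single-tissue retries will rescue some of those. Even losing the entire lowest tenth would only move the recovered median to the original 55th percentile. A large shift would require much of the lower half to fail selectively.

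Other causes can hide a template that is present, notably a long ORF, high GC content, poor primers or incorrect annotation. These probably account for many failures, but they track expression only loosely and should remove genes across the range. Conversely, a band could arise without the intended transcript, through mispriming, carryover or genomic DNA. Sequencing and water controls address most of this, leaving intronless genes as a minor exception. If recovery really depended strongly on abundance, failures would cluster at the bottom of the atlas ranking regardless of length or GC content.

The median expression of the recovered genes should therefore be close to that of all 398, with at most a small upward shift. The collection should include many weakly expressed genes and be broadly representative in expression level.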